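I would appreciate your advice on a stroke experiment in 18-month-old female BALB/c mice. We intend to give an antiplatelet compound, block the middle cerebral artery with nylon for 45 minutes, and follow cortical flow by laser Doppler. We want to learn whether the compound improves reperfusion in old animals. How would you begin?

First confirm occlusion in a few vehicle mice and record an hour of reflow. Young C57BL/6 males recover roughly 85% of baseline after an hour with bare nylon, leaving little to improve. Collagen coating lowers that to about a third and roughly doubles infarcts, but your mice may differ.

If flow stays consistently low without surgical or probe faults, keep your filament. If it rebounds, pilot bare against coated ones, heat-blunted, repeatedly dipped in 1 mg/ml collagen and air-dried to carry about 5 µg. Switch if the deficit is reproducible and survival acceptable.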